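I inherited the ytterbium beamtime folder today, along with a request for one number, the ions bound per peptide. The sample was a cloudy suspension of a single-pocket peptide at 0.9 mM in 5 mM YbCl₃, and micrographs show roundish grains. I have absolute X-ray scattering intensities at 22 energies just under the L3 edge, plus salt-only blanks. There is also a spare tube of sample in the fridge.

What will the resonant signal actually count? It sees ytterbium in the grains whether bound or not. With this much excess, salt may have gathered there, and my blanks only account for the bulk solution. A uniform peptide–metal sphere could leave me about ten times too high.

So I need a YbCl₃ phase beside peptide·Ybₓ and water. I'll give each solute an adjustable density and volume fraction, which set its number density, n₁ for complex and n₂ for salt. Both contribute to the electron contrast Δρ, and n_Yb = xn₁ + n₂.

First I'll solve I = I_S + 2f′I_C + (f′² + f″²)I_R at every q and confirm that I_R ≥ I_C²/I_S. Then I'll fit those terms together using one population of lognormal spheres, weighted by Δρ², Δρ·n_Yb and n_Yb² respectively. Only x answers the request.

Metal can trade between the phases with little change in fit, so I'll step through x, refit the rest and record how my bounds affect it. The salt phase is only an inference, which makes that spare tube valuable. I'll pellet, wash and redisperse it, then compare ICP-OES ytterbium with peptide from UV absorbance.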